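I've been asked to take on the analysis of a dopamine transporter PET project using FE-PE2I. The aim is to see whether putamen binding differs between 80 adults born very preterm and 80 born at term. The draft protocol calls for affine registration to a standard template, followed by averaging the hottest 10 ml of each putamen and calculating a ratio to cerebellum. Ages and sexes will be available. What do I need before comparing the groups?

Adults born very preterm tend to have smaller heads. In affinely normalized FP-CIT SPECT, a fixed hottest-voxel count gives smaller heads higher ratios, so I should check this PET measure too.

I'll compute DET, the absolute native-to-template affine determinant in millimeters, and regress control ratios on DET, age and sex. If the slope is positive, I'll first try averaging 10 ml × DET^0.6, adopting it if slope and spread shrink. If most of the slope survives, I'll instead subtract control slope × (DET − control mean DET) from the original ratios. With no initial slope, or a reversed one, I'll keep 10 ml.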